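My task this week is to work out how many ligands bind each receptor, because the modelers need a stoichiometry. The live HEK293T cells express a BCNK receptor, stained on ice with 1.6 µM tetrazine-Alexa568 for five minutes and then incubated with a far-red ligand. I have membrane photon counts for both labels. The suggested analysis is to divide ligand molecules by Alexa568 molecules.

That denominator counts only receptors that reacted. If about a fifth did, as is plausible here, a 1:1 complex would masquerade as five ligands per receptor.

I cannot repair this with solution kinetics, because surface labeling drops to a trickle after its first minute or two. Nor can I expect to force completion. Heat, time and additional dye all offer dwindling benefits, and additional dye threatens cell health.

So I will request a cytoplasmic eGFP fusion and image 15-40 cells, masking all three channels identically. For each fluorophore I need B, its count rate per particle, from solution correlation spectroscopy at the same settings. The tetrazine standard must first react with 500-fold excess BCNK for 30 minutes.

Each N equals mean counts / (dwell time × B), and total receptor is N(eGFP)/0.8. Dye over total gives the labeled fraction, which I must check because published yields are inconsistent. Ligand over total, corrected for unlabeled ligand, gives the stoichiometry. I will titrate to saturation first, since BCNK may reduce affinity.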